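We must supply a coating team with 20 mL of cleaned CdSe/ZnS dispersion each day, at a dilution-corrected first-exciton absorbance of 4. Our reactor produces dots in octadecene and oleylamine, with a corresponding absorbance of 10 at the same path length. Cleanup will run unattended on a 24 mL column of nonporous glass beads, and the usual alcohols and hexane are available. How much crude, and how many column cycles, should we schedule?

Begin with what the spectrometer counts. Absorbance A is proportional to dot concentration, so A times volume V tracks the amount of dots. Recovery is R = (A × V of product)/(A × V of feed), and the crude required is (4 × 20)/(10R) mL.

Next, ask what determines R. A dot reaches the product only if it stays in the bed during loading and washing. Precipitating it with ethanol seems natural, but the resulting agglomerates are not self-adhering. Oil does wet hydrophobic glass, and it can hold dots there. It follows that the loading solvent must leave the oil as a second phase, which methanol does.

Cleaning then means extracting impurities from this film. Ethanol mixes more readily with oil and ligands, so it cleans faster while also eroding the film. It must therefore be the last wash and a brief one. These constraints give the procedure.

1. Verify under ultraviolet light that shaking crude and beads in methanol gives fluorescently coated beads.
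2. Fill the column with 70–110 μm octadecyl-silanized beads, and measure VE, the volume needed to recover 99.5% of a dye pulse's integrated signal.
3. Equilibrate in methanol and co-feed 2 mL of crude with methanol at 10 mL/min or less, confining the band to three quarters of the bed. Leakage calls for a wetting check and a smaller load.
4. Apply about 2 VE of methanol.
5. Apply about 0.5 VE of ethanol, or less if dots escape.
6. Recover the fluorescent band in hexane.

Taking R as roughly 0.8 gives 10 mL of crude, or five cycles of about ten minutes, with the pooled eluate adjusted to 20 mL. That recovery rests on thin evidence, so measure R on your first cycle and recalculate. Check quantum yield and use gas chromatography for residual ligands too, since each pass cleans only about as well as a single precipitation.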